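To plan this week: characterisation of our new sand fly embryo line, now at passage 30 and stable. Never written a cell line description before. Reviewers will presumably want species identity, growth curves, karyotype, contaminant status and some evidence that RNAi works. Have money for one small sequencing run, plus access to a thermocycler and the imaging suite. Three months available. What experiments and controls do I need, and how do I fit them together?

I'd spend the run on shotgun DNA sequencing, covering identity, mitogenome and microbes together. This week, freeze a bank, order primers and expand one batch for everything.

1. In weeks 1 to 2, Sanger sequence COI and cytochrome b alongside colony adults. Test antibiotic-free cultures for sterility, and by PCR for mycoplasma, Wolbachia and Leishmania, with positive, water and host gene controls.
2. In week 3, submit DNA for roughly 20-fold coverage, checking for other lines you grow. If affordable, add an rRNA-depleted library for RNA viruses. Otherwise, use RT-PCR for phleboviruses and rhabdoviruses, and state that limitation.
3. In weeks 3 to 6, count triplicate wells daily until plateau, in three independent runs. Report doubling time, viability and morphology.
4. In weeks 4 to 7, count 50 to 100 metaphase spreads. Start with 0.1 µg/ml colcemid for two to four hours, then 75 mM KCl and 3:1 methanol:acetic acid.
5. In weeks 5 to 10, compare soaking and transfection with two nonoverlapping 300 to 500 bp dsRNAs against an expressed gene, with GFP dsRNA and mock controls. Measure three replicates at 72 hours, borrowing a qPCR machine if possible. Place primers outside the dsRNA, since carryover masks knockdown.

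Keep the last fortnight for writing, including origin, medium, split ratio and recovery after thawing.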